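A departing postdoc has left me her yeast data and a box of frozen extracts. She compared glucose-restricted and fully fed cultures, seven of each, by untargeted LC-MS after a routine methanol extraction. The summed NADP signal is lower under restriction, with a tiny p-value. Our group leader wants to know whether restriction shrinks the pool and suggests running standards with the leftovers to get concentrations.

Standards can't restore whatever decayed in those tubes. If the two diets yield extracts that lose these cofactors differently, a real rise could look like a highly significant fall. I'll look for contradictions among NADP precursors and pathway products, but my answer must come from new cultures. I'll quench them in cold acidic solvent, neutralize within about three minutes and quantify NADP+ and NADPH by calibrated, targeted LC-MS that day. Before trusting their sum per protein, I'll spike each form at extraction and confirm that recovery differs between diets far less than the effect.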